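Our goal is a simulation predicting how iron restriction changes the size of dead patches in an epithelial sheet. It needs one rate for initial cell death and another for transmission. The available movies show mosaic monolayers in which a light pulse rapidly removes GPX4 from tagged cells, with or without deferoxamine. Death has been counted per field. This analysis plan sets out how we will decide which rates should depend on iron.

A quick fit could wrongly make initial death independent of iron, or read blocked transmission as a partial rescue of all cells. Deferoxamine has little access to the cell interior. After abrupt GPX4 loss, it can halt transmission while the initiating cells die as usual, and extending pretreatment by hours does not solve this. The simulation would then understate what intracellular iron restriction can prevent.

We will obtain the missing comparison before fitting.

1. We will dissolve the membrane-permeable chelator 2,2′-bipyridyl in DMSO at 15.6 mg/mL (100 mM) and dilute it 1:1000 to 100 µM. Parallel wells will receive 0.1% DMSO or 100 µM deferoxamine.
2. A bipyridyl pilot without light will establish tolerance. Toxicity will prompt shorter movies or a lower dose.
3. Treatment will begin 30–60 minutes before the pulse and continue throughout. This interval is a starting choice that has not been optimized.
4. Cells will be classified as initiators or neighbors before the pulse, because the tag is destroyed with GPX4.
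5. For each class, we will plot percent death against time and compare areas under the curves.
6. Since bipyridyl binds other metals too, further wells will receive 3–5 µM ferrostatin-1 before illumination. We will also verify GPX4 loss under chelation and measure light damage using a construct without the degron.

The initial death rate will receive an iron term if bipyridyl protects initiators and the controls hold, even if deferoxamine fails. Transmission will receive an extracellular iron term if deferoxamine protects neighbors of cells that still die. That location will be listed as an inference from permeability.

Support for this difference between chelators is slim, and laboratories report mixed outcomes. We will confirm it in our own monolayers before fixing the model's structure.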